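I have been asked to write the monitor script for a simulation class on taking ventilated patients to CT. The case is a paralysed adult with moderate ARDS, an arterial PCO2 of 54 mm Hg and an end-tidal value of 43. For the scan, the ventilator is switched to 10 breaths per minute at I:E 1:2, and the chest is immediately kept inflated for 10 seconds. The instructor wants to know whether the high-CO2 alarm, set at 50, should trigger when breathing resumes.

The alarm depends on the first exhalation, so I need to model that properly. My instinct is to keep the ratio 43/54 as fixed dead-space dilution, allow a little CO2 accumulation, and display about 46. That would leave the alarm silent.

But this is a 10-second end-inspiratory hold followed by a 4-second expiration, which closes essentially the whole average gap, even in non-severe ARDS. Probably the alveolar gas mixes and moves towards venous PCO2, collapsed regions reopen, and slow, CO2-rich regions finally empty.

I should therefore start from arterial PCO2 and add 1–2 mm Hg, giving 55–56. With an SD of about 3, plausible readings span roughly 49–62. Most exceed the limit, so I will script 56 and trigger the alarm, provided our monitor responds to a single breath. Later breaths will drift back towards baseline once the original settings return. The debrief should explain that the jump does not itself signal deterioration.

The clinical evidence is sparse, and I won't reuse this rule for severe ARDS or shock. To check it, I could compare real post-hold readings with arterial samples drawn just beforehand.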